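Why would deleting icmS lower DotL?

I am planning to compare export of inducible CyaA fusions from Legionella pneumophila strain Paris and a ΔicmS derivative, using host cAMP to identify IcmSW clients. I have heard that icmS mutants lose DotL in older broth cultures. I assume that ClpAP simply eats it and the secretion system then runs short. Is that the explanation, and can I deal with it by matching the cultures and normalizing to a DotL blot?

The loss is real in Lp02, where DotL drops during stationary phase in ΔicmS cells and stays level in wild type. Matched post-exponential cultures therefore differ in both IcmS and DotL. Export of independent effectors seems to suffer too, by an uncertain amount, so they can be mistaken for clients.

Your explanation is the likely one, but it isn't settled. Effectors without their adaptors might instead clog the apparatus, with DotL loss following as a symptom. That is why I wouldn't normalize to a blot. A control that measures export tells you more.

The decline hasn't been established in Paris, but with inducible constructs it costs little to get ahead of it.

1. Record growth curves for your two strains so that you can recognize late exponential phase.
2. Add IPTG in early exponential phase, induce for 2.5 hours, and harvest both in late exponential phase. This is the step that matters most. In Lp02, Dot/Icm is functional by then, and the mutant exports RalF, LnaB and LidA normally.
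3. Treat a RalF fusion, an SdeA fusion and a secretion-deficient strain the same way. They provide your independent control, dependent control and background.
4. Confirm by blotting that each fusion is as abundant in the mutant as in the parent.
5. Infect differentiated U937 cells for 1 hour and measure cAMP.
6. Calculate relative export as (mutant cAMP − background) / (wild-type cAMP − background).

Look at RalF first. If it is clearly below one, check DotL levels, viability and the strain before naming any clients. If it is close to one and SdeA is much lower, call the candidates that behave like SdeA dependent and those that behave like RalF independent.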